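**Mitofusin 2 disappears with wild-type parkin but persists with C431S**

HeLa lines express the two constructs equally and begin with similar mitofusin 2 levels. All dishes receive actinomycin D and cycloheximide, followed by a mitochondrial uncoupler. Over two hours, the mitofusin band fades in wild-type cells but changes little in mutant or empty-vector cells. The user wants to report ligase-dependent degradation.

**Likely cause:** Activated parkin is ubiquitinating mitofusin 2 and promoting its removal. The mutant is behaving as a negative control should.

**What to consider:** C431S becomes ambiguous when protein levels depend on ongoing gene expression, because it can lose parkin's repressor function along with catalysis. Such experiments need an intact enzyme moved away from DNA by a nuclear export signal. Here, transcription and translation were blocked in every dish before parkin was activated. The time course follows existing protein from similar starting levels, so repression cannot explain the difference and an export construct is unnecessary.

**Action:** Proceed with the standard chase analysis. Normalize each band to total protein, express it relative to that line's starting value, and plot the fraction remaining. If decay is roughly exponential, fit the rate constant k and calculate half-life as ln(2)/k. Examine the upper blot for ubiquitinated forms, and include a proteasome inhibitor to confirm that the protein is being destroyed. If independent repeats agree, report degradation that requires parkin's catalytic cysteine.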